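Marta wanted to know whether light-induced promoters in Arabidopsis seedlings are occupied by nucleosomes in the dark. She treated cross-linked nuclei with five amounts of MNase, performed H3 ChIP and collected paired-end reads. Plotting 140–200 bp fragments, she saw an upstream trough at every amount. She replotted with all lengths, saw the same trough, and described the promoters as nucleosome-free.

Neither plot settles it. The mildest digestion already breaks fragile nucleosomes into pieces that her first plot excluded and her second drowned among intact particles. Marta should isolate fragments shorter than 140 bp at each enzyme amount and normalize each set to its own total. A peak inside the trough in the mildest digest, dwindling as enzyme increases, would indicate an unstable histone-containing particle. Support for this comes mostly from flies and yeast, so she should check that her own length histograms put 140 bp just below the mononucleosome peak.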